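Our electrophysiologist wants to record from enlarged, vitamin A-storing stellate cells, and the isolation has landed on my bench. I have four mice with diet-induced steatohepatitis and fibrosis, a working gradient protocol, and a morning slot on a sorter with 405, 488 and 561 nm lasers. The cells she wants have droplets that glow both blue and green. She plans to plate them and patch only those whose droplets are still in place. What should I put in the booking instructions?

My key instruction is to collect green-bright singlets of medium side scatter and leave out the top of the cloud. High granularity sounds like a sign of plentiful droplets, yet most such cells arrive looking opaque and uniformly bright. Whether sorting injures them is unproven, but she cannot use them either way.

I'll request 561 nm side scatter, which avoids any contribution from fluorescence excited by the blue laser. It must be displayed linearly so that we can tell medium from high. Green stays logarithmic, gated above healthy-liver cells and the dim population.

I can't borrow a cutoff from another machine, and preparations vary widely. We'll therefore deposit a little of each band first, and I'll classify 100–200 cells apiece as droplet-bearing, opaque or non-fluorescent. We'll draw the upper edge where opaque cells start to predominate, and lower it if too many get through.

I should warn her that roughly every second cell may still be unsuitable. She should choose each by eye and record that afternoon, since opaque cells become more common in culture.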